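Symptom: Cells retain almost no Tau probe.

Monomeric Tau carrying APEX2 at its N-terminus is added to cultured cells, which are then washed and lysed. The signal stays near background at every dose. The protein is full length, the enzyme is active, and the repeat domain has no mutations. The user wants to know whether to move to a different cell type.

Likely cause: A bulky N-terminal enzyme can stop Tau from binding cells even when its heparin-binding repeats are intact. It appears to obstruct a separate binding region near that end, so this result does not establish that receptors are missing.

Remedy: Keep the cells and move APEX2 to the C-terminus. Do not count on extra probe or a longer linker. Run the new fusion, the old fusion, and free APEX2 in an equimolar dilution series spanning 200 nM. Allow 30 minutes at 4 °C in serum-free medium, rinse cold, and blot the lysates next to the inputs. Subtract the free APEX2 signal from each fusion's signal at the same dose.

Interpretation: If only the C-terminal version climbs with dose, suspect the original tag position and use the new probe for receptor searches. If neither climbs, try untagged Tau before abandoning the cells.

Caution: Obstruction has not been demonstrated directly, and the effect may not extend to other tags or to fibrils. Repeat the comparison when you change either.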